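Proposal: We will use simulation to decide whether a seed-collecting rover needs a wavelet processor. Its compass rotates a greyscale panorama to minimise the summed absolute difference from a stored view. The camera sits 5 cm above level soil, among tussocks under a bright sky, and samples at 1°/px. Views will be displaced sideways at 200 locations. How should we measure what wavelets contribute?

Review: The processing you want to value does two jobs at once. It extracts features, and it discards a large uniform background. Whenever such a method is compared with untouched input, both jobs are credited to the sophisticated one, even if the simple one delivers the whole gain.

Here the background is the sky, which wavelet details turn into zeros. In raw images, the large differences between sky and vegetation probably dominate the sum, so the compass aligns nearby silhouettes, which shift most as the rover moves. A comparison with raw greyscale would flatter wavelets, and you might buy a processor to do the work of a threshold.

Raw greyscale under a bright sky is a handicapped baseline. At 1°/px, zeroing the sky can lift pixels from roughly last place to level with edges and ahead of wavelets, although the evidence is limited to simulation. Expect any wavelet advantage in level views to come from fine detail, at around 0.5°/px.

Take the renderer's sky mask, confirm that it spares bright soil, and set those pixels to zero in both stored and current views. Check that this reduces the contrast between sky and terrain. For raw pixels, sky-adjusted pixels and wavelets, report the displacement at which 10% of locations have heading errors above 22.5°. Repeat with 5° and 10° of pitch and roll, and budget for the processor only if wavelets beat the sky-adjusted pixels.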